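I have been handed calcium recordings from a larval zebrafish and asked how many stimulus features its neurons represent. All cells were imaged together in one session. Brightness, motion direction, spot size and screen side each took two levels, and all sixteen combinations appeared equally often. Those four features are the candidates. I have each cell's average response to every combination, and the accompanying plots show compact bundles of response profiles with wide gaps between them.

My plan is to match clusters to features by adjusted mutual information. Can I trust its peak for the count? It tends to run low when correlated candidates put clusters close together and pooled sessions blur them. Here, though, the balanced combinations make every pair of features uncorrelated, so their directions are at right angles. There is one session, and the bundles are already distinct. Nothing should be merging, so I will use the peak.

I will centre the responses and features, scale them to unit length, and mirror the responses. Spherical k-means at several cluster counts gives me U, which I will check against category-free simulations. For each feature subset, assigning cells to the nearest signed feature gives V. I will compute (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information, its chance expectation and the partition entropies.

I will exclude two-cluster solutions from the outset, since mirroring can create them, and jackknife the grid for stability. The top-scoring subset will supply both my count and my features, with no separate counting analysis.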